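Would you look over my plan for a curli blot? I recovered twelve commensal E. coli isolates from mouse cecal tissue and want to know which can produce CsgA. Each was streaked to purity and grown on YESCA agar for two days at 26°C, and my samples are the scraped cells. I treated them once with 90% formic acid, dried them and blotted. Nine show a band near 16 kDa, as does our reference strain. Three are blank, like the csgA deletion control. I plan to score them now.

Go ahead and score them. A blank monomer position is particularly suspect when the material loaded is intestinal tissue. There, curli can persist through one formic acid treatment and stay in the well, so three rounds of acid, freezing and lyophilization are advisable. Your isolates came from the cecum, but what you treated was pure culture scraped from agar, with no tissue present. One treatment usually suffices for such cells, and there is no reason to spend three days on repeated rounds.

Finish as you would for any colony blot. Confirm that you loaded similar amounts of cells, using optical density or a loading control, and that the bands align with the reference strain. The blank deletion lane supports the antibody's specificity. Record nine isolates as CsgA-positive and three as having no detectable CsgA, then confirm with independently grown plates.

State the medium, temperature and incubation time in your report, because curli production depends on growth conditions. The result describes these isolates on agar and does not establish what they made inside the mouse.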